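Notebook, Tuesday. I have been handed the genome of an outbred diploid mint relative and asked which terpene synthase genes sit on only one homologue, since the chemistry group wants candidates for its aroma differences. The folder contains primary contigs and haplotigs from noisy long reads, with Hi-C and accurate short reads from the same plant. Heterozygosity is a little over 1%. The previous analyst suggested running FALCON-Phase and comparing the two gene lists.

A gene missing from a list might simply have been lost in processing. FALCON-Phase keeps only each haplotig's aligned span by default, and an end carrying a unique gene cluster may not align. I could silently lose tens of megabases. Chaining would not help beyond the last match, so I need placement to keep whole haplotigs.

1. I'll start with Merqury. Missing read k-mers at half the homozygous depth represent missing heterozygous sequence. If there are many, I can assemble the reads containing them with SPAdes and add contigs of at least 500 bp and 10× coverage, accepting extra fragments and duplicates.

2. I'll run purge_dups with cutoffs from my depth histogram, trying short reads if the peaks blur. Then I'll purge the resulting haplotigs again, rename them after their primaries, and record length and completeness.

3. The essential change is in the script that converts alignments to placements. Every placed haplotig gets start zero and end equal to its full length. Its alignment still locates it on the primary.

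4. After placement and mincing, I'll compare minced length with the combined input, accounting for unplaced haplotigs separately. Evidence for the edit is thin and losses vary, so I'll also mince with the default and skip the edit if little disappears. Then I'll map Hi-C reads and phase.

5. I'll emit both formats. Pseudohaplotypes suit scaffolding and annotation, but their copied primary sequence would make hemizygous genes look homozygous. My comparison will use unzip-style haplotigs aligned to the phased primary.

6. I'll repeat Merqury on both phases together, expecting the missing heterozygous peak to barely grow, and check duplicated k-mers and BUSCO genes within each phase.

Retained ends could still be wrongly positioned or phased, and incomplete haplotigs can mimic gene loss. Every candidate needs supporting depth and breakpoint-spanning reads before I send it to the chemists.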